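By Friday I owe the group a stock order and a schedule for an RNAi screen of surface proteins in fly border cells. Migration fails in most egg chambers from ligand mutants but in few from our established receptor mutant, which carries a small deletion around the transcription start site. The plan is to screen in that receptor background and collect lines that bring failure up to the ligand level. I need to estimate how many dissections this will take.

My estimate depends on there being a second receptor to find, and the only evidence is the gap between these mutants. Our deletion leaves the reading frame whole. Weak transcription from another start could provide enough receptor to move most clusters. I could spend months collecting enhancers that merely weaken the same pathway further, with no way to tell them from parallel receptors by their scores.

The schedule will therefore begin with the allele. I will blot mutant and wild-type ovaries with an antibody covering the known isoforms. Meanwhile I will request or generate a deletion of the coding region, verify that it lacks protein, and use it as the blot's negative control. Next I will score both alleles, the ligand null and wild type at stage 10, recording how often migration fails and how far clusters travel. A second marker and a rescue will check the result.

The stock order will be conditional. If complete receptor loss equals ligand loss, this screen's rationale disappears. If a gap persists, I will screen in the verified null and calculate dissection numbers from its failure rate.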